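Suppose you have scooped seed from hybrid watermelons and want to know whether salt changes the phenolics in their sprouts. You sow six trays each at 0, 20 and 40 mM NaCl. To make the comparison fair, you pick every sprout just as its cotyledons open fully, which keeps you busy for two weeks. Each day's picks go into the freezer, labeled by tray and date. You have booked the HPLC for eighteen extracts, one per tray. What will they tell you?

They may credit salt with a change that happened in no sprout. Seedlings that reach the same stage a week apart can differ severalfold in some phenolics, more than mild salt changes them. Salt also delays germination, so it changes the mixture in your tube. And if only the fast sprouts respond, the slow ones dilute that response.

So make two samples per tray, early and late, with the date windows fixed before you see any chemistry. Count, freeze-dry, weigh and extract them separately. For each compound, fit salt, cohort and their interaction, with tray as a random effect because both samples grew together. Then compare early with early and late with late, and report each cohort's share.

Do you still want a tray average? Calculate C = (1 − w)E + wL, where E and L are the two concentrations and w is the late fraction of dry mass. Substitute the control's w to see what the changed mixture contributed.

The evidence is thin and comes from melon, so check your watermelon. If its cohorts match in composition and response, you can pool next time.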